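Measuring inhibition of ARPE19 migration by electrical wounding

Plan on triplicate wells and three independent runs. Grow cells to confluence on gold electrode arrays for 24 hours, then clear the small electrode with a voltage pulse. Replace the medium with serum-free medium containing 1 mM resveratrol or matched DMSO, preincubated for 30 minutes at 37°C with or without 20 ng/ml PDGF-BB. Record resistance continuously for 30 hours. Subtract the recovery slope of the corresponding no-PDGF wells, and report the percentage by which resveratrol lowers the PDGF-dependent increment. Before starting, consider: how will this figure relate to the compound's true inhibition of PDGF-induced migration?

Let's imagine that we finish with nearly 100% inhibition and later learn that the figure was wrong. The DMSO wells recovered, PDGF accelerated them, and all three runs agreed. What could we have missed?

Working backwards, our slope measures how quickly an insulating cell layer returns to the electrode. That requires cells to move, but also to stay alive, attached, spread and joined together. We are giving them 1 mM resveratrol for 30 hours without serum. Its usual signalling effects occur at roughly micromolar to tens of micromolar concentrations, while prolonged exposure to hundreds of micromolar commonly injures cultured cells. There is no serum albumin to bind it, and 1 mM exceeds its approximate solubility in water, so we may get precipitate too. Injury is therefore likely here.

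Would subtracting the resveratrol wells without PDGF rescue us? Suppose, for illustration, that healthy slopes are 1 without PDGF and 4 with it. If toxicity cuts both to a fifth, the increment falls from 3 to 0.6, and we report 80% inhibition without any specific effect on PDGF-driven movement. Because serum-free recovery is slow anyway, the fall in the baseline could look unremarkable. Matched DMSO checks only the solvent.

We might also be counting division, which PDGF promotes and resveratrol suppresses. That could add to the bias late in the recording, but such a small wound should close mainly by migration, so it is secondary.

We should therefore expect the figure to overstate true inhibition of migration, possibly approaching complete inhibition because the monolayer is failing. Before starting, we should test a soluble range, roughly 1 to 100 µM, for 30 hours in the same serum-free medium, with live/dead imaging and unwounded electrodes. We can then use only doses that preserve viability and monolayer resistance, fit the early recovery slope, and confirm electrode coverage under the microscope.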